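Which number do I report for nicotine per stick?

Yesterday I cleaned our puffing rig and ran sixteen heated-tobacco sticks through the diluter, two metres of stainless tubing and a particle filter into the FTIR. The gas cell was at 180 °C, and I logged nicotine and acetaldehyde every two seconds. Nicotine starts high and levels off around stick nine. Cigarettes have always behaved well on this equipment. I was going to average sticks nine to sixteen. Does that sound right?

Dropping the start as conditioning and averaging the plateau is customary, but here it probably underestimates yield. Heated-tobacco deposits can form a growing nicotine sink in the tubing and filter, even with a hot cell and well-behaved cigarettes. Your first sticks are the ones to trust.

Plot yield and the nicotine-minus-acetaldehyde peak delay against stick number. Get yield from Q × ∫(C − background) dt, including the tail, where Q is total diluted flow and C is diluted mass concentration at the same temperature and pressure.

Keep stick one and its successors until just before the delay lengthens or yield declines, perhaps three or four sticks. As a working limit, try an added delay above your two-second interval, or a loss above twice the standard deviation of replicate first sticks. Those limits are unvalidated, so state what you used.

Then do several short runs, cleaning the lines and changing the filter between them, and quote the mean and spread of the run averages. Confirm that cleaning brings back the original peak size and timing, look for carryover with air-only puffs, and cross-check by pad collection and chromatography.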